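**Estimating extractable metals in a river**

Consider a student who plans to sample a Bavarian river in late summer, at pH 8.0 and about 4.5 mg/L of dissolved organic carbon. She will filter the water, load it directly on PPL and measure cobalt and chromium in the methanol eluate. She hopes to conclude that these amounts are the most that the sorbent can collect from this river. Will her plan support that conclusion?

Acidify the filtrate to pH 2 with trace-metal-grade HCl before loading. In temperate river water this recovers about fourfold more cobalt and tens of times more chromium, so direct loading cannot support her claim of a maximum. Improved retention of organic ligands is probably partly responsible. She should confirm each element's gain with replicates at both pH values, subtracting separate blanks for each. The larger yield does not demonstrate intact natural complexes, so she should use the acidified extracts and state her result as metal extractable by PPL at pH 2.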